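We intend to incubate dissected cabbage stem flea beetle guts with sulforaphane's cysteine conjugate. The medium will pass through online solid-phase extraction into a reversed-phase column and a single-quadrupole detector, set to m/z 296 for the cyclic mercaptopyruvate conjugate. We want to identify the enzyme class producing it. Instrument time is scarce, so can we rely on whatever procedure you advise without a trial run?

Add m/z 295 and inject crude medium with the extraction bypassed, alongside a precursor-free incubation.

The reason follows from what reaches the detector. Measured hydroxy conjugate equals what was initially present, plus what forms during handling, minus losses. In this beetle's fecal extracts, a nitrogen-retaining 4-amino analogue, one dalton lighter, partly converts to it during purification. Signal at 296 therefore cannot establish transamination.

If 295 appears, supply [¹³C₃,¹⁵N]cysteine conjugate. The amino form keeps four labeled atoms, so 295 + 4 = 299. The hydroxy form keeps three, so 296 + 3 = 299. Your detector needs chromatography to separate them, with amino eluting first.

You can rely on that arithmetic and on the limits of the 296 signal without a trial. You must check separation on your column and whether isolated guts make the analogue. The extent of conversion is unquantified, so reinject an amino fraction over time, watching both peaks. Testing extracts for keto acid or oxygen dependence is only a first attempt at separating routes, since some oxidations need no oxygen.

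Book a pilot run, and keep both transamination and amino-group oxidation open until an enzyme assay decides.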